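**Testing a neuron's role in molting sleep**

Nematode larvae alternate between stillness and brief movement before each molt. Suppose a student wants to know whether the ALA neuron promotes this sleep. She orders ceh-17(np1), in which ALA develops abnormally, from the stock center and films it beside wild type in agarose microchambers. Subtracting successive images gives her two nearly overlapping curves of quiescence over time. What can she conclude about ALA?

She can conclude only that the two strains spend similar time quiescent. A mutant stock brings its entire genetic history with it, and this one includes the nonsense allele fln-2(ot611). When the background is replaced, np1 animals prove to sleep less. Whether fln-2 is the responsible suppressor is unsettled, and would be tested by restoring that allele alone.

A sound experiment has four steps.

1. Determine the fln-2 genotype of every strain by PCR or sequencing, remembering controls and the males used in crosses.
2. Backcross to verified wild type, selecting descendants that keep np1 and lack ot611.
3. Film these descendants, the original stock and wild type under the same conditions, and compare the proportion of quiescent frames in ten-minute windows.
4. Plot each sleep bout's length against that of the motion bout before it, and compare slopes between strains while allowing for repeated measurements of each worm.

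The last step measures homeostasis. Wild-type sleep lengthens after extended activity, whereas both stock and outcrossed mutants adjust poorly. Even then, assigning the defect to ALA takes a cell-specific manipulation, since ceh-17 is also expressed in SIA neurons.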